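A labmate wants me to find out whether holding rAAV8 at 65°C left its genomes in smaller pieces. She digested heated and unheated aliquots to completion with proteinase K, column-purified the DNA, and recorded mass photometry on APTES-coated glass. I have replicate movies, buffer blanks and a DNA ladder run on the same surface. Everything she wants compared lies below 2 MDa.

This mass range is troublesome when AAV capsids repeatedly land on bare glass and leave. Those contacts appear to generate broad counts that a blank cannot reproduce, and heating changes their number by making capsids stick. Her samples, however, are purified DNA. The capsids were digested and removed before measurement, so that background has no source here, and the ordinary analysis applies.

I will convert contrast to size with the DNA ladder, remembering that single-stranded genomes can anneal after extraction and give a second peak at about twice the mass. The buffer blanks will show me where instrument noise ends, and I will use one lower cutoff for every movie. Then I will locate the intact genome peaks in the unheated sample and calculate the fraction of DNA landings between the cutoff and the lower edge of the first peak.

I will compare that fraction between heated and unheated replicates at similar concentrations. A rise beyond replicate scatter would support more short pieces in the recovered DNA, and I will report it that way.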